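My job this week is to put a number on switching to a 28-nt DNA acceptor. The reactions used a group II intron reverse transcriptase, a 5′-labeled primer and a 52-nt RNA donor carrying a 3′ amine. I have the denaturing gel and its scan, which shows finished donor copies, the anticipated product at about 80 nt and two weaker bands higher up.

Equally long cDNAs can come from different templates. My 80-nt band could include jumps into another donor despite the amine, or free primer initiating at a template end. So I'll sequence all three longer bands without requiring acceptor for amplification. I'll weight each intensity by the share of reads with a correctly primed, full donor copy leading into acceptor, then sum. I'll divide by all properly primed, donor-completing signal, counting unswitched copies and that share of each longer band. The weighting is unvalidated, so I'll also compare with a reaction lacking acceptor.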